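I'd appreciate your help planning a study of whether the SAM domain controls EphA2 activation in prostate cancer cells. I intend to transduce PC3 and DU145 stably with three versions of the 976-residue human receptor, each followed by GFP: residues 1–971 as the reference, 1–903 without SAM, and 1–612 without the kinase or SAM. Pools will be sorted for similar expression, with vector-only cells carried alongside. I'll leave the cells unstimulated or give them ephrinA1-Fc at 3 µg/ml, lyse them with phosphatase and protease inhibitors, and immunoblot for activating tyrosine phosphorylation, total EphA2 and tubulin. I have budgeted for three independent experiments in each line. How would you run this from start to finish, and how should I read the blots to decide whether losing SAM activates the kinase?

Your reference loses the terminal PDZ-binding motif and gains GFP, which could conceivably alter its activity. However, both main constructs share those changes, so the tag would have to act very differently on them to create a SAM effect. That seems unlikely with monomeric GFP and a flexible linker. A reference with low basal phosphorylation and a clear ligand response would show that it remains regulated.

Endogenous EphA2, especially abundant in PC3, could also contribute signal. The two kinase-containing fusions are roughly 18 and 26 kDa heavier, so a long run on a low-percentage gel should separate them from it. Endogenous receptor is present in every pool, so it is unlikely to create the difference by itself.

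I would sort for matched, modest GFP, confirm comparable surface expression and plate at equal subconfluent density, since cell contact supplies ephrin. Use the same serum conditions throughout, and give ephrinA1-Fc or Fc alone for about 10 to 15 minutes, before much receptor is degraded. Keep any preclustering consistent, lyse cold and run all constructs together. Probe for activation-loop pY772, with juxtamembrane pY588 as support. Measure total receptor with an ectodomain or GFP antibody, because a C-terminal antibody may miss the truncations. Divide each fusion's phosphosignal by its own total signal within the linear range, using tubulin to check loading.

The design should answer your question. Compare unstimulated 1–903 with unstimulated 1–971: consistently higher phosphorylation per receptor in both lines means that losing SAM promotes activation in these cells. A smaller fold response to ligand would then fit a receptor that is already active. Equal baselines with normal ligand responses would argue against SAM restraining it. The 1–612 band should lack pY772, although endogenous receptor could phosphorylate its retained Y588. These blots would not distinguish increased clustering from direct relief of kinase inhibition.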